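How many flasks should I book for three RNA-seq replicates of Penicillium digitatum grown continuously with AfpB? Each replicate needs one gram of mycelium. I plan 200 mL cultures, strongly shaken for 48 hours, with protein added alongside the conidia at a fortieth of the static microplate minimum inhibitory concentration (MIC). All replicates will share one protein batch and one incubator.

Batch variation is the usual worry with replicates, but your single preparation takes care of that. What your count rests on is a potency borrowed from a different culture format. When many growth conditions change at once, the old dose-response curve no longer predicts yield.

For this pair, flasks are far more sensitive than plates, for unknown reasons. Dosing at inoculation can abolish growth near MIC/60 and cost about 95% of the biomass at MIC/130, despite richer medium and heavier inoculation. At MIC/40 you could fill the incubator and harvest nothing.

Book a pilot first, under exactly your final conditions. Run an untreated control and twofold dilutions from MIC/16 to about MIC/1,000, going further if needed. Choose a reproducibly inhibitory dose with a usable harvest, probably well below MIC/100. Then divide the required mass by the measured yield and round up. If a flask gives 0.05 g, you need twenty per replicate, or sixty treated flasks plus controls.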